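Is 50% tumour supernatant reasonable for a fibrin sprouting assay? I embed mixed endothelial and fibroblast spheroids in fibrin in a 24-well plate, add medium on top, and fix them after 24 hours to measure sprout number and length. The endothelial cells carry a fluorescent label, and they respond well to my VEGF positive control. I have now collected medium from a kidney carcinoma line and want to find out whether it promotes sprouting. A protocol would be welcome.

Mix your supernatant one to one with fresh assay medium, and compare it with an identical mixture made from medium incubated without tumour cells. That comparison matters most, because serum and base medium can affect sprouting by themselves.

You may have seen advice to stop at about one-third. It concerns self-assembled vascular beds in chips that need to be perfused after roughly a week. At half strength or above, continued growth distorts those beds and flow becomes undependable. You fix your spheroids after a day and never send anything through a lumen, so you have no reason to adopt that ceiling. Extra sprouting is the very response you are looking for.

Here is how I would run it.

1. Centrifuge the supernatant to remove cells and fragments. Handle the cell-free medium in the same way.
2. Make up both 50% mixtures with matching final serum and supplements. Use the low-growth-factor background in which your VEGF control already works.
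3. Embed similarly sized spheroids, spaced so that their sprouts will not meet, and let the fibrin set.
4. Overlay replicate wells with the tumour mixture, the cell-free mixture, plain assay medium or your VEGF control.
5. Fix everything at 24 hours and image with constant settings.
6. Code the images so that you score them blind. Record the number and summed length of fluorescent sprouts per spheroid, which keeps migrating fibroblasts out of the count.
7. Average within each well, then repeat on other days with fresh collections of supernatant. Treat those independent runs as your replicates.

Provided the positive control responds, a consistent increase over the cell-free mixture supports the conclusion that your carcinoma medium promotes sprouting. You can add a dilution series afterwards if you want to know its potency.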